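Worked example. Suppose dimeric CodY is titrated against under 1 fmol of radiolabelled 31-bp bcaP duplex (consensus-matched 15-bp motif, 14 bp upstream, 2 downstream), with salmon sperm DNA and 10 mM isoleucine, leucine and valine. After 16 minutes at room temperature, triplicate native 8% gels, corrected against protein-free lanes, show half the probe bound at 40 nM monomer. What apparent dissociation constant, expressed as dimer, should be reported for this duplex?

Let's follow a CodY dimer into the tube. It meets 10 mM branched-chain amino acids, which load its effector sites and favour the DNA-binding state. It then samples salmon sperm DNA and occasionally finds our probe. At tens of nanomolar, ordinary protein-DNA association rates give equilibration in seconds to a few minutes, so 16 minutes should be enough.

Does the probe use up much protein? Under 1 fmol in, say, 10 µL is below 0.1 nM, which is negligible against 20 nM dimer. The carrier DNA will hold some CodY, and with only two base pairs downstream, the protein may lose some flanking contacts. Both could weaken the measured binding, but we are asking for an apparent constant for this particular duplex in this mixture, so they are part of the quantity being reported.

Next we load the gel, and the complex leaves its equilibrium mixture. The amino acids carry little net charge and lag behind, so unless the gel supplies them, CodY can lose its effectors and release the DNA. Could that distort our midpoint? It would take substantial loss, since losing a tenth of the complexes would move a simple binding midpoint by only about 25%, and protein-free lanes would not correct for it. However, the low ionic strength and confinement of a native gel tend to preserve complexes, and we have no reported smearing or low plateau to suggest major loss. We should state the gel and buffer composition, but we have no basis for a numerical correction.

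With trace probe, the protein concentration at half-binding gives the apparent constant, so we divide 40 nM monomer by two subunits per dimer. We report an apparent Kd of about 20 nM CodY dimer for this duplex, at room temperature with 10 mM isoleucine, leucine and valine and the stated competitor DNA.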